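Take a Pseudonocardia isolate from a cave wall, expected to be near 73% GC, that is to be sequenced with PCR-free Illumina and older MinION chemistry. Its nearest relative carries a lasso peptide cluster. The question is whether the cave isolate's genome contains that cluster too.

Both instruments sample the genome, but Unicycler treats their reads unequally. Short reads supply the graph, and long reads mostly resolve it. For genomes like this one, whole clusters can vanish from the result even when both datasets are deep. Hence an empty search means either true absence or assembly loss. Since the loss varies between laboratories, it must be checked in this isolate.

Separating the two requires an assembly independent of that graph. Take about 70× of long reads of at least 500 bases and mean quality 9, assemble them alone with Canu, and polish with short reads in Pilon. Residual errors can mask proteins, so annotate both assemblies but compare them by nucleotide alignment. Apart from contaminants and duplicated ends, extra sequence with continuous long-read coverage is sequence the hybrid lost.

Canu can miss things too, so map the raw long reads to the relative. If they cover the cluster throughout, call it present. If they cover only its flanks and both assemblies lack it, call it absent.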